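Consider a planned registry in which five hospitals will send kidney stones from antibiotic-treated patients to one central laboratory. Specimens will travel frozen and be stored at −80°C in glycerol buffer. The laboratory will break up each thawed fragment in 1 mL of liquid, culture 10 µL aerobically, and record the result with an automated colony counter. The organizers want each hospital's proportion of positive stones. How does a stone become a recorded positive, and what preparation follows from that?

Prepare every fragment by beating it once for 15 seconds with metal beads in 1 mL of sterile 30% glycerol in phosphate-buffered saline.

Let the fragment contain N colony-forming units (CFU), of which a fraction f reaches the sampled liquid alive. Plating 10 µL takes one hundredth of that liquid, so the expected colony count is m = Nf/100. One colony thus represents 100 CFU/mL. With random sampling, the chance of an empty plate is exp(−m).

At m = 1, that chance is about 37%, and such sampling probably explains some missed stones. At m = 200, it is effectively zero. Yet brief grinding can give empty plates from stones that reach such counts after beating. Beating may raise f by releasing trapped organisms, or N may differ between fragments.

Overall, 15 seconds of hand grinding misses about a quarter of beating-positive stones, while beating rarely misses a grinding-positive one. An automated counter cannot restore colonies that never grew. Specify the same beating cycle, with buffer blanks, for all five hospitals' specimens.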